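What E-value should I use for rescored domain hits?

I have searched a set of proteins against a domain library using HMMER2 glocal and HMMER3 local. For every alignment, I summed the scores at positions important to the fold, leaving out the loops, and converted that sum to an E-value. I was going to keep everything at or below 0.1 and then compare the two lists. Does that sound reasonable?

That threshold is too loose for either list, especially HMMER3's. Expect it to admit around half of HMMER2's reported wrong-superfamily hits and most of HMMER3's.

You might guess the reverse, since dropping loops relieves glocal alignments of penalties. However, HMMER3 reports fragments already selected for scoring well, whereas glocal searches also report many poor full-length alignments. That probably contributes, although the cause is unsettled.

Give each program its own threshold. Take sequences with known structural superfamilies and list every model belonging to each superfamily. Run both searches on the entire library, rescore, and call matches to any other model negatives. Sort each program's negatives by rescored E-value, smallest first. To let 10% through, use the tenth percentile as its cutoff, or use the first percentile for 1%.

HMMER3's cutoff will probably be two or three orders of magnitude lower. This gap has not been widely verified, so reserve some superfamilies to check error rates and sensitivity.

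When comparing, show counts too. HMMER2 can report so many more negatives that more survive despite a lower passing percentage.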